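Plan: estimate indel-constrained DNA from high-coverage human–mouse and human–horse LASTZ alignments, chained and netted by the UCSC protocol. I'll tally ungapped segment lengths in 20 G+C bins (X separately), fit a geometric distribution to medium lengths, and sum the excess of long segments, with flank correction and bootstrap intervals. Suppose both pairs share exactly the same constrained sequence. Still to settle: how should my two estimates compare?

Your statistic responds to any surplus of long ungapped segments over a single geometric distribution. Constraint produces such a surplus, but so does any mixture of gap densities. Even with no constrained DNA, pooling gap-rich and gap-poor alignment would leave a positive excess.

That makes alignment quality important. Chaining and netting select the best large-scale matches, but they retain poorly aligned or non-homologous stretches at block edges and between good anchors. These add short and medium segments, steepening the fit, so ordinary neutral long segments get counted as constrained. The error need not be large. If the fitted slope is 10% too steep, the extrapolation across five mean spacings falls roughly 40% short. With a gigabase or more aligned and only around a tenth as much constrained, miscounting a few percent of the neutral sequence changes the answer substantially. G+C bins do not remove this, and the bootstrap will just put narrow intervals around it.

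There is also no reason for the bias to cancel between pairs, since it depends on divergence, assembly and scoring parameters. Mouse is harder to align, but horse retains much more aligned neutral DNA, and its wider indel spacing makes neutral segments overlap more with the lengths of constrained elements. A given misfit therefore tends to yield more spurious bases for horse. Its lower power to detect short elements works in the opposite direction.

I would not expect the estimates to agree reliably, despite identical true constraint. Both are likely to be inflated, and my best guess is that human–horse will be higher, though the size and even the sign of the difference need testing. Realign with matched parameters, trim low-scoring stretches until the estimates stabilize, and run the same procedure on ancestral repeats and simulated neutral sequence, where the excess should be near zero. Until then, do not read a difference as turnover.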